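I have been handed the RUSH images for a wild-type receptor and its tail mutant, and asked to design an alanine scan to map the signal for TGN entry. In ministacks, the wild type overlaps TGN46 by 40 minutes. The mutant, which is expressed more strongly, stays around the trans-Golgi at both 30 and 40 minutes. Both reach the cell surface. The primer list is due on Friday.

My scan assumes the mutant misses the TGN. Yet continuing ER supply could maintain a cis pool that drags its average backwards while most of it has already arrived. I'll first chase both constructs for an hour or longer, until the ER clears. I also need immuno-EM at 35 minutes, looking for cis and TGN peaks, and a soluble furin-site reporter, checking that secreted protein is cleaved. That last test only addresses the soluble route. Reports elsewhere conflict, so I must check our receptor directly. The primers can wait.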